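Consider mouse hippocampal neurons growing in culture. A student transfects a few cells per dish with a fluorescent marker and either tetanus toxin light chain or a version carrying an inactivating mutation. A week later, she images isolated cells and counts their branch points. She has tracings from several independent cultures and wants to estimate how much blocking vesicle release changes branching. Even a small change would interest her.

The usual estimate is the active group's mean minus the mutant group's mean. Its flaw is the untested assumption that the mutant leaves branching alone. The fly equivalent, IMPTNT-V, can shift branching slightly and may be weakly active. Support for this is limited to one neuron type, so the size of any shift in mouse cells must be measured.

Let R be the mean count of cells expressing only the marker. Suppose the mutant adds an amount c and the active protein adds a, where either may be negative. Their means are then:

I = R + c

T = R + a

Subtraction gives T − I = a − c. If c is a fifth of a, the student recovers only four fifths of the change. If c equals a, she finds nothing. More cells cannot help, because two means cannot determine three unknowns. Measuring R supplies the missing equation:

a = T − R

c = I − R

The procedure follows from this.

1. Transfect marker-only, mutant and active groups side by side, matching cultures, promoter and total DNA. Sacrifice extra imaging regions before sacrificing a group.

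2. Trace cells that do not overlap, and score dendrites and axon terminals separately, because a can have opposite signs in the two.

3. For each compartment, report T − R, I − R and T − I with confidence intervals, treating independent cultures as the replicates.

4. Regard c as negligible only when its interval excludes meaningful shifts. When I lies between R and T, T − I may understate the change. When I and T move equally, the algebra cannot distinguish leftover activity from a nonspecific effect of expression. Check that marker brightness is not driving the counts.

5. Repeat with the potassium channel Kir2.1 before attributing a to lost neural activity, since disrupted vesicle trafficking could impair growth directly.

When a dwarfs c, a − c is close to a, which is why two groups can suffice for detecting large effects.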